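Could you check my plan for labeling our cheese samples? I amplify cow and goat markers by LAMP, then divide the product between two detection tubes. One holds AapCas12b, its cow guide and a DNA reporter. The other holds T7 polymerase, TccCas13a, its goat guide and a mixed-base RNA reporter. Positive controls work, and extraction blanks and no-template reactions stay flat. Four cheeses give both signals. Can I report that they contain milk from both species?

Most people would read each signal against its controls, and that is right here. Report both species in those four cheeses, subject to your usual specificity controls.

Trouble can arise when the enzymes share a tube, because activated AapCas12b can cut mixed-base RNA reporters, although it spares poly(U). Your detection tubes are separate, so it never meets the RNA reporter, and nothing needs changing. Labs differ on whether shared tubes give false signals, so if you ever merge yours, first check the RNA channel with cow DNA alone.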